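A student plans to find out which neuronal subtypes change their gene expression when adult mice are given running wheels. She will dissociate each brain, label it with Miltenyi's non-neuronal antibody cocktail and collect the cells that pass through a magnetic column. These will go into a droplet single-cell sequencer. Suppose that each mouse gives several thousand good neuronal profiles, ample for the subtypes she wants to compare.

**1. When does the makeup of a column flow-through threaten an expression comparison?**

It does so when the cells are lysed together for bulk RNA. The cocktail can deliver 90% neurons or better, but it can also let many endothelial cells or oligodendrocytes through. Their RNA dilutes the neuronal signal and can pass for a treatment effect. Labs get different results, so bulk work calls for a pilot check of markers and yield.

**2. Does that threat apply to her experiment?**

No. Each cell receives its own barcode, so an endothelial cell can be recognized and set aside after sequencing. Contaminants take up some of the run, but she will have ample neurons anyway. Adding CD31 or anti-O4 beads would mean more handling to remove cells that she can exclude on the computer.

**3. How should she proceed?**

She should use the cocktail alone, as planned. During routine annotation, she should drop doublets and non-neuronal clusters, such as those marked by Cldn5 and Pecam1 or by Olig2. She can then compare runners with sedentary mice within each neuronal subtype.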